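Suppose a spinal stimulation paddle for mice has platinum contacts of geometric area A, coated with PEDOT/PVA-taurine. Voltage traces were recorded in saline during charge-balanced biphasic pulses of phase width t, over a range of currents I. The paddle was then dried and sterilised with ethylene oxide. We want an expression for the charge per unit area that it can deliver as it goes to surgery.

The traces predate processing, which probably increases polarisation at a given current. Each trace combines a resistive access step with interfacial polarisation, so E = V(cathodic end) − V(access). If I* brings E to −0.6 V against Ag/AgCl, the limit is I*t/A.

Greater polarisation means a smaller I*, so the baseline must be I*(after) × t/A, measured on the sterilised, aerated and fully rehydrated paddle. Storage capacity appears nowhere in this expression, and its stability proves nothing about I*. Evidence for the decrease is modest, so check I*(after)/I*(before) yourself, and reassess E once implanted.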